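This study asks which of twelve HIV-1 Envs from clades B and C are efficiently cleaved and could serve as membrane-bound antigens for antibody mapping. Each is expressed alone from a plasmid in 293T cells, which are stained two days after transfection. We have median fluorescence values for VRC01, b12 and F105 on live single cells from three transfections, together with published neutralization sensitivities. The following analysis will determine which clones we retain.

Primary measures. PGT151 binding and non-neutralizing binding will be assessed separately, each relative to expression. A low VRC01/F105 ratio will not by itself exclude a clone. The 197 glycan can hold both signals near background on a well-expressed, cleaved Env, and sensitivity to neutralization does not guarantee staining.

Expression. All clones will be stained with 2G12 and PGT121, which depend little on cleavage. Using both guards against a missing epitope. This choice matters most, because VRC01 would make shielded clones appear poorly expressed.

Panel. We will titrate the cleavage-dependent antibodies PGT151 and PGT145 and the non-neutralizing antibodies F105, b6 and 39F. PG9 will not stand in for PGT145, as it can bind uncleaved Env equally well. VRC01 and b12 results will be descriptive.

Calculation. For each antibody, score = (sample fluorescence − mock fluorescence)/(sample marker fluorescence − mock marker fluorescence). Known cleaved and uncleaved Envs, scored with the same marker, will define strong and weak binding.

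Classification. Clones with strong PGT151 and weak non-neutralizing scores will be retained. Those with strong non-neutralizing scores will be rejected. Expressed clones weak on both will remain unresolved. Absent PGT145 binding will not count against a clone, since some cleaved Envs lack the epitope.

Verification. Every retained or unresolved clone will be paired with its cleavage-defective mutant. We will look for equal expression and higher non-neutralizing scores in the mutant, allowing that the rise may be only about twofold. Plasma membrane Env will then be precipitated with a cleavage-independent antibody that binds the clone. Confirmation requires predominantly gp120 on a blot that includes an uncleaved control. Shedding induced by soluble CD4 is supportive only.

Follow-up. Cleaved clones that bind VRC01 weakly and carry the 197 glycan may be tested as N197D antigens, accepted only with preserved quaternary binding and low 17b binding.

Limits. The supporting evidence is confined to closely related clade B Envs and supplies no general cutoffs or failure rate. Our blots will check the calls in both clades.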